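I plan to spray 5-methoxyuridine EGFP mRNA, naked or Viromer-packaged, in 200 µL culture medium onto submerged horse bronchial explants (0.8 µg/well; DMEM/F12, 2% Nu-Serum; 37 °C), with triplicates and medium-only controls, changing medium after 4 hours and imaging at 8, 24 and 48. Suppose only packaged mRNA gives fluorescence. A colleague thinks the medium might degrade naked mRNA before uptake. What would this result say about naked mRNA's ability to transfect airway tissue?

The comparison depends on whether uptake can outrun degradation. Your 0.8 µg is roughly 2.5 pmol of mRNA, or about 12 nM in 200 µL. Nu-Serum is about one-quarter serum, so the medium contains around 0.5%. That sounds small, but it plausibly supplies RNase at roughly nanograms per millilitre, or around 0.1 nM. Each enzyme would then need only about a hundred cuts to hit most transcripts, and one cut can prevent translation. The explant adds its own RNases, and 5-methoxyuridine offers little assurance because cleavage after cytidine remains possible.

I would therefore expect functional naked mRNA to last on the order of minutes, with losses starting in the tube before spraying. By comparison, diffusion through a millimetre of overlying liquid takes hours. Most of your four-hour exposure would involve fragments, while Viromer shields its cargo. Medium-only controls cannot reveal this.

Your colleague is probably right. The result would show that packaging helps under these serum-containing, submerged conditions, but would not show that intact naked mRNA cannot transfect airway tissue. Spray it in RNase-free water or serum-free buffer onto rinsed, drained or air-exposed explants, keeping the packaged comparison. Also check RNA integrity after 0, 5 and 30 minutes in your present medium.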